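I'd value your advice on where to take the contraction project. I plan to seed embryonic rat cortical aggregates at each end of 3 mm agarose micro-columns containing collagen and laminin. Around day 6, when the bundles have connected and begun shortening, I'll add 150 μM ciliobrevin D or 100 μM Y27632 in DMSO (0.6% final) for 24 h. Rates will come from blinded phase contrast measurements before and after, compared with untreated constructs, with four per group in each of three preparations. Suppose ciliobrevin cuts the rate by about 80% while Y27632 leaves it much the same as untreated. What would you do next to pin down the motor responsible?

Your treated constructs differ from the untreated ones by 0.6% DMSO as well as by drug, and a day at that level could affect neurons. However, the Y27632 group receives the same solvent and contracts normally. For DMSO to explain an 80% fall, Y27632 would have to speed contraction by just enough to hide it. ROCK inhibition would more naturally relax the bundles, so that coincidence is unlikely. Any natural slowing with age is likewise shared across groups. A vehicle arm is worth including next time, but its absence does not undermine this result.

What does not cancel is ciliobrevin's own effect on the cells. At 150 μM for 24 hours, it could act on other ATPases or compromise axonal health, and even selective dynein inhibition disrupts transport. Sick axons could plausibly lose most of their contraction, so dynein is the leading candidate, with direct force generation still to be shown.

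The Y27632 result also tests ROCK more directly than it tests myosin II, which can be activated through myosin light chain kinase. That leaves room for a myosin contribution, although it does not explain away the ciliobrevin effect.

I would go after dynein next with an independent perturbation: inducible expression of the dynactin p150 CC1 fragment, or inducible dynein heavy chain knockdown, timed to act after the bundles connect so that outgrowth is preserved. Alongside it, run a ciliobrevin dose series with measurements over the first few hours and after washout, checking ATP, axon integrity and retrograde transport. Add para-aminoblebbistatin to test myosin II directly, with DMSO matched throughout. Prompt, reversible slowing in healthy axons, reproduced genetically while myosin inhibition does little, would make a strong case that dynein drives the contraction.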